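A virologist would naturally assume that more HIV Gag protein in the culture fluid means more particles. I've been reading that a drug which stops Gag binding membranes can raise the total while particles all but disappear. Probably unassembled Gag leaks out in soluble form, and the antibody detects it equally well.

I also read about capping cysteine for mass spectrometry. The reagent takes the free cysteine, then draws more from a reversible complex with pyruvate, so the supposedly free pool reads high. In both assays, a second pool ends up under the first one's name.

Now for my own experiment.

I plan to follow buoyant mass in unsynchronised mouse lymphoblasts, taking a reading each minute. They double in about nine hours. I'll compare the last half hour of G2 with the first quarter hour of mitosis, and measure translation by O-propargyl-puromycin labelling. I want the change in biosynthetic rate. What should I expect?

My resonator can't tell pools apart either. New macromolecules are my particles, or my free cysteine. The second pool is probably solute, perhaps ions, arriving as the cell swells at mitotic entry. A cell gains only about 2% in 15 minutes, so another 0.3% would lift the rate by about 15%. I expect the slope may steepen and exaggerate biosynthesis, although some stocks show no rise and the evidence is thin.

If labelling rises too, I mustn't take that as confirmation, because swelling could still account for the whole excess over G2. I'll weigh cells in vehicle and in EIPA, starting with 10 µM given one to four hours ahead and kept present. I'll check that it suppresses swelling and preserves G2 growth, then compare ten-minute labelling pulses in both conditions. If swelling is responsible, the excess should disappear while translation stays the same. Only with translation unchanged will I use the inhibited slope for biosynthesis.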